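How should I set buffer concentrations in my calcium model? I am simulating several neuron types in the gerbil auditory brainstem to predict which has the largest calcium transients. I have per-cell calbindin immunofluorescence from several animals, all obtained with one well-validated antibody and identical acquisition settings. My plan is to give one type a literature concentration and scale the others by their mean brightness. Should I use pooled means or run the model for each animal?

Either version could predict the largest transients in the wrong neurons, because both turn staining directly into concentration. An antibody may label exactly the right cells while making a calbindin-rich type look dim. Calcium binding or fixation might alter epitope access, although the cause and frequency of such discrepancies are uncertain. Every animal would carry the same distortion into your model.

Check the inputs first. Co-stain several animals with a calbindin antibody from another host, ideally against a separate epitope. Titrate both, test each alone and swap the dyes. Within independently drawn masks, measure background-subtracted means A and B. For clearly labeled cells, plot d = log2(A/median A) − log2(B/median B) by neuron type, using each field's medians. A one-unit separation means that your relative buffer inputs depend twofold on the reagent.

Then run the model per animal with each antibody's values. Keep predictions that agree in direction and clearly exceed the disagreement. If they conflict, seek mass spectrometry of sorted cells instead of averaging. Even agreement does not establish linear scaling, so vary that assumption too.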